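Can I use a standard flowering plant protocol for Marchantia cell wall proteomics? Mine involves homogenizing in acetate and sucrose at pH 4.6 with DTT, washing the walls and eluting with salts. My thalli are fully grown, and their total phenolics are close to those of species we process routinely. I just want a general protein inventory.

What stands out is that DTT is your only reductant at pH 4.6, where little of it is reactive. Mature Marchantia can go almost black in that buffer, even with unremarkable total phenolics, and the oxidation products hinder protein identification. Gel filtration won't clear them.

Before homogenizing anything, include 10 mM tris(2-carboxyethyl)phosphine (TCEP), which tolerates acid, alongside 20 mM DTT and about 1% polyvinylpolypyrrolidone. Then reset the pH to 4.6. The evidence rests mainly on color, so try your oldest thalli first and look for light brown extracts with clear gel bands.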